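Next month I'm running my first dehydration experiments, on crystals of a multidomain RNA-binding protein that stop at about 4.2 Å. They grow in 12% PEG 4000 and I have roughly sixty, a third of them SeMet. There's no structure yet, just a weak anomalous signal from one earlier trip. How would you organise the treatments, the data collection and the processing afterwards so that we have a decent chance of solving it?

I'd optimise the treatment on natives, save the SeMet crystals for the winner, and keep every data set. Even if resolution barely improves, crystals with different cells allow cross-crystal averaging, which can rescue weak phases.

Start with two or three natives at room temperature and a few frozen untreated as baselines. Use about twenty more to test final PEG 4000 concentrations of 18, 24, 30 and 36%, moving up in 3 to 5% steps of 10 to 15 minutes, with the other components constant and cryoprotectant brought to about 20%. Compare short and overnight holds, with at least two crystals each. If transfers crack them, raise the reservoir PEG instead, allowing 12 to 24 hours per step. A beamline humidity controller, if available, lets you find the transition directly. Log each crystal's treatment and timing, and try to get screening results before committing the rest.

Treat about fifteen SeMet crystals identically, holding five back. Run a fluorescence scan and collect at the selenium peak, using low-dose 360° sweeps, 0.1 to 0.2° images and inverse beam or several orientations. Stay below about 5 MGy per crystal and build multiplicity by merging. Collect complete natives from each distinct cell, including the untreated form and any only 1 to 2% from the SeMet cell, even if they diffract less well.

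Process with XDS or DIALS, make the indexing consistent, and cluster by cell and intensities with BLEND or xia2.multiplex. Merge only within clusters, keeping Friedel mates separate, and check anisotropy. Search for selenium with SHELXD, trying cutoffs from 4.5 to 6 Å and thousands of trials, then phase in Phaser and density modify both hands. If the map is little more than an envelope, average in DMMULTI first with a form whose cell is close to the phased one but not identical, refining from an identity operator. Large cell changes can come with domain movements that a crude mask and single operator can't follow. Then place each domain's improved density, or predicted domains, into the more distant forms by molecular replacement and average with a separate mask per domain. The selenium positions will check your sequence register.

Try molecular replacement with predicted domains as well, since even a partial solution can locate the seleniums by MR-SAD. If phases remain too weak, soak spare natives in tantalum bromide clusters, which phase well at low resolution.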